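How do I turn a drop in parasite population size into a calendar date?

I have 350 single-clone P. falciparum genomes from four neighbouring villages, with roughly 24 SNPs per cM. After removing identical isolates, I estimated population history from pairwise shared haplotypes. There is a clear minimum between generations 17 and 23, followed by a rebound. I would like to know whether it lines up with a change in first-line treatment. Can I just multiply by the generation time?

You could end up dating an event that never occurred. IBDNe curves often dip there even when the true history is smooth. Part of the cause can be segments from common ancestors less than 1.5 generations back, and removing identical isolates leaves the siblings that carry them.

The tempting fix follows from mean segment length being 50/g cM at age g: blame bad calls near 2.5 cM and raise the cutoff to 4 cM. But where an artifact appears need not tell you the age of the segments behind it. Siblings' long segments pass that filter, while older estimates get wider intervals or a downward bias.

Start with hmmIBD and a 2 cM minimum. Alternatives tend to miss short segments at your SNP density, which causes oscillations and inflates older sizes. If you are tied to one, tune its marker-density thresholds over a simulated grid until false positives and false negatives are low and balanced.

Next, test the explanation yourself, since the evidence is limited and not every lab sees the same thing. Simulate a smooth history with your sample size, recombination rate and SNP density, keeping the genealogies. Mark true segments younger than 1.5 generations and all calls overlapping them in the same genome pair. Then run IBDNe four times, on true and called segments, each with and without the marked ones. A dip that mostly disappears from the true set implicates relatives, while differences between true and called sets reflect the caller.

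For the village data, where ages are unavailable, compute relatedness as a pair's total shared cM divided by map length. Remove one member of each pair above 0.5 and rerun, then repeat at 0.35, 0.25 and 0.2. This is an unvalidated stand-in, and pruning too hard can push recent estimates up, so calibrate it on your simulations.

Finally, report the general trajectory and note that relatives may contribute to the minimum. A real bottleneck remains possible, but dating it or claiming a rebound takes independent evidence, such as surveillance records.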